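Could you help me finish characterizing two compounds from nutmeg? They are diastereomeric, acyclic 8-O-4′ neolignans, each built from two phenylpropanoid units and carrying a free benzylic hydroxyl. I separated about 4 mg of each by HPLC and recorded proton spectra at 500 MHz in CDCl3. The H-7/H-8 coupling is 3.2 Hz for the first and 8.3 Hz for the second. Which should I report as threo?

Report the second as threo and the first as erythro.

This coupling becomes misleading for acyclic 8-O-4′ stilbene dimers measured in DMSO-d6. There, both diastereomers give a little over 6 Hz, probably through conformational averaging, and one has to compare carbon shifts. Your compounds are ordinary phenylpropanoid neolignans measured in chloroform, which is the setting the familiar rule was made for. You can apply it directly.

First, confirm by COSY that the splitting you measured connects H-7 with H-8. A slowly exchanging hydroxyl can also split the benzylic signal, so make sure you have read the right spacing.

Next, compare each value with the customary ranges of 3–4 Hz for erythro and 7–9 Hz for threo. Your 3.2 and 8.3 Hz fall within their respective ranges, so there is no reason to change solvent.

Finally, list the couplings with the solvent and field strength in your experimental section. Describe the configurations as relative, since these spectra cannot tell you which enantiomer you have or whether either sample is racemic.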